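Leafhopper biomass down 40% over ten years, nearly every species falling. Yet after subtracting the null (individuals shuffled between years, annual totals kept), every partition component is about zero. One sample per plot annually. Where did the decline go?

It went into the null. By keeping each year's total count, you built the fall in numbers into every shuffled dataset, so subtracting the null removes the decline.

Estimate noise within years instead, provided effort was constant. Randomly split each plot-year's individuals into halves A and B. Partition A against B, and B against A, as your zero-year baseline, which contains no decline. Then compare years using those same halves, A with A and B with B, from several starting years. Regress each component on the gap in years, including zero, with random effects for plot and both years, and look for departures from the baseline. To avoid pseudoreplication, fit 1,000 random subsets that each use any plot-year only once. Report the median and 95% range as biomass per half-sample. Clumping can make halves understate noise, so check against true replicates if you can get any.

Your near-zero components are still informative: they are consistent with a roughly proportional decline across species. To check, plot total count and mean mass per individual by year. Counts should be down about 40%, with mean mass roughly flat. The raw components should also sum to the observed biomass change, and the null means to nearly the same figure. If counts haven't fallen that much, check whether the code shuffles within plots, keeps masses attached to the right species, and uses the same scale for observed and null values.

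Report the shuffle as a test of compositional change, giving the observed value, null expectation and difference for each component, with the null's 95% range. Wide ranges would mean that moderate selective changes could have gone undetected.

Test the decline itself separately. Model total count with a negative binomial GLMM, using year as a trend, random effects for plot and for year as a factor, and an effort offset if needed. Do the same for log biomass with a linear mixed model. If you want a randomisation test of the trend, permute whole years, keeping their plots together, though strong autocorrelation will make that too liberal.

Even with the halves, you can't readily separate a species now too scarce to catch from a local extinction, or lower abundance from lower catchability. Provided method, timing and vegetation height stayed comparable, your finding is a broad decline in leafhopper numbers.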